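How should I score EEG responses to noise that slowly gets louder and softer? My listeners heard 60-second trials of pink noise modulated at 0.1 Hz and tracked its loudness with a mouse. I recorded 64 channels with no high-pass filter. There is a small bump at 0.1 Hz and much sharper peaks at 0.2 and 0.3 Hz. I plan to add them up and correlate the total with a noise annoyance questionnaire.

Best answer: Don't add them. Summing is reasonable for faster stimulation without synchronized movement, but your listeners were judging and moving in time with the sound. That can produce harmonics while hardly changing the fundamental, so your total could mostly reflect the task. Default to 0.1 Hz alone, however sharp the other peaks are.

1. Collect runs with the same noise and no rating. Keep any high-pass filter at about 0.02 Hz or below.
2. Look at the waveforms. Rising loudness can evoke responses lasting roughly 0.5 to 2 seconds, and one per cycle is enough to put a bump at 0.1 Hz.
3. Remove these in the same way everywhere. From trial s0, compute s1 with a 0.5-second moving mean. Compute s2 by giving s1 a 2-second median filter and then a Gaussian with 1-second full width at half maximum. Work with s0 − s1 + s2. Adjust the windows to your transients, staying well below ten seconds.
4. Choose electrodes in advance, such as Cz and its neighbors with an average reference. Fourier transform all six cycles of each trial and average log power across trials to get L(f).
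5. Your unpadded bins are 1/60 Hz apart, so the score is L(0.1) − [L(0.0833) + L(0.1167)]/2.
6. Calculate intertrial coherence, |mean(exp(iφ))|, from the trial phases φ at 0.1 Hz. Check that it exceeds a random-phase null and that scores exceed zero across listeners.
7. Compare rating and no-rating runs frequency by frequency. A harmonic counts only if it remains without rating, and its estimate must come from those runs. The evidence behind this advice is narrow, so without that control, treat the fundamental as provisional and report harmonics separately as possibly task-related.

Be prepared for your bump to vanish after cleaning. If step 6 fails, report no reliable response and skip the correlation, without falling back on harmonics. That would not prove that slow sound never entrains, and you can still measure the transients in the time domain. Even a reliable score is unvalidated as a measure of hearing sensitivity.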